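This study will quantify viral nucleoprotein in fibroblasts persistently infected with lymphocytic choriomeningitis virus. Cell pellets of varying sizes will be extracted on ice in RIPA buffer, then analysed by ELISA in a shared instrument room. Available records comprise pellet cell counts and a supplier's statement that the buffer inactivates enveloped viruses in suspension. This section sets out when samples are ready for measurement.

Readiness will be decided on infected pellets themselves. Suspension claims and detergent harshness are poor guides, given that hantavirus-infected cells can stay infectious in unheated SDS. How this mixture performs here is unknown.

Replicates of the largest pellet will receive the smallest permitted buffer volume, on ice, for the shortest permitted time. After detergent removal, extracts will spend at least 7–9 days on susceptible cells before an immunostained plaque assay. Identically processed saline-treated pellets and lightly spiked uninfected extract must both produce virus. Growth from any test extract disqualifies the procedure, and transfer also requires biosafety authorisation.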